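To learn how a protein functions in two parts, yeast geneticists supply overlapping halves of its gene on separate plasmids. If the strain is sickly, overnight growth without selection can restore full-length protein and mask the defects, probably as cells with a rejoined gene multiply. Even routine preparation can favour whatever undoes a costly design.

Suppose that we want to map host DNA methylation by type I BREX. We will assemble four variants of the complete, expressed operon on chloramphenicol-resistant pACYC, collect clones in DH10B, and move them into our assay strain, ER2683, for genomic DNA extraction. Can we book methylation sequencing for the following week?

That date assumes that the design survives DH10B, the counterpart of the yeast's overnight culture. This operon emerges from that strain with inactivating mutations, probably because working copies are harmful there. The booking could be wasted, or missing methylation wrongly attributed to a variant. Marker selection helps the yeast, but cannot help here, since broken operons still travel with the resistance gene.

Transform the assemblies directly into ER2683, where correct clones can be recovered, using 25 µg/mL chloramphenicol. Sequence several complete plasmids per variant, treating diverse lesions as an early warning about the host. Confirm the booking when each variant has an intact clone.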